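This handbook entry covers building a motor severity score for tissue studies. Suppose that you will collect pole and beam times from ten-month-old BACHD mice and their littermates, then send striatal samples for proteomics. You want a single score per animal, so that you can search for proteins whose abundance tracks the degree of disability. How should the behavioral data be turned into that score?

1. Leave the sign of each time open at first. Impaired BACHD mice can finish both tasks before controls, so coding longer as worse could make proteins associated with disability look protective.
2. Before collecting tissue, measure rotarod latency in every animal. Shorter latency still means poorer performance in fast finishers.
3. Video both tasks and annotate time, pauses, slips, slides and falls under coded identities, because duration alone hides clumsy runs.
4. Compare genotypes with two-sided tests. The direction differs between labs and must be checked in your cohort.
5. If mutants are faster, recalculate without sliding runs, then separately without paused time. A gap lost in the former points to sliding, while one lost in the latter shows more pausing by controls.
6. Exclude any time that makes mutants look normal or superior when errors or the rotarod show a deficit, since it would dilute or invert the score.
7. Convert the retained measures to z-scores, orient them so that higher means worse, and use their average for the protein analysis.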